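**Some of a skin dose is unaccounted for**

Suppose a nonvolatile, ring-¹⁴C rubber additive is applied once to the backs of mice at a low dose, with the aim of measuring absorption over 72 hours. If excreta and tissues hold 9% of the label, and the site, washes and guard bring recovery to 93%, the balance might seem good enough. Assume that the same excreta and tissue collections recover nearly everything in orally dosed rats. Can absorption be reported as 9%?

**What is missing:** The sum omits expired air. A loss that looks small against the applied dose can be large against 9%, and the rat result does not exclude it.

B6C3F1/N mice exhale a few percent of oral or intravenous ring-labelled dithiobisbenzanilide as CO₂, far more than rats. After a low skin dose, CO₂ traps can hold about a quarter of the label counted as absorbed, though that estimate comes from sparse, variable measurements. For another additive, the amount has to be measured.

**What to do:** Do not assign the missing 7% to absorption, since other losses also lower recovery. Repeat the dose with mice housed singly in glass metabolism chambers, their sites under steel mesh. Draw air through paired isopropanol traps and then paired 1 N NaOH traps on wet ice. Change them at 4, 8, 12, 24, 48 and 72 hours, and count triplicate aliquots by scintillation.

Replace the 9% with the new sum of excreta, expired label and tissues, reporting site skin, unabsorbed dose and total recovery separately.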